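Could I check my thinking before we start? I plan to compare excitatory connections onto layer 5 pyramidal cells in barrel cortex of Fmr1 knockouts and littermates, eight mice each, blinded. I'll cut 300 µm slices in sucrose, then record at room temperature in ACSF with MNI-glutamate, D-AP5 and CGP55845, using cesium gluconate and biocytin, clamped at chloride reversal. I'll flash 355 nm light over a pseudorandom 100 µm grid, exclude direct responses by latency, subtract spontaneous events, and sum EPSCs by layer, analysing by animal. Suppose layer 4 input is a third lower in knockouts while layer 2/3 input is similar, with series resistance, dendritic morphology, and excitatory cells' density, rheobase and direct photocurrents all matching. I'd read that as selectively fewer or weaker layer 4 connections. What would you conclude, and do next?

A photostimulation map reflects how many presynaptic cells fire, how many spikes each produces, and how much current each spike delivers to the recorded cell. Reading a smaller sum as fewer or weaker connections requires the first two quantities to be equal between genotypes.

Several alternatives are reasonably well covered. Matching series resistance and dendritic morphology argue against poorer voltage clamp or different dendritic filtering, and similar layer 2/3 input argues against generally unhealthy slices. Clamping at chloride reversal minimises contamination by inhibitory currents, while subtraction handles differing spontaneous rates. Direct responses could obscure layer 4 sites along the apical dendrite, but similar dendrites and the same latency criterion should make that loss comparable.

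The harder question is whether a flash evokes equal firing. Matching density, rheobase and direct photocurrents is reassuring, but rheobase describes the threshold for a sustained somatic injection. Uncaging delivers a brief, partly dendritic input, and the resulting spike count also depends on integration time, adaptation and local inhibition. The flash excites interneurons too, and although MNI-glutamate partly antagonises GABA-A receptors, the stated drugs do not eliminate fast inhibition. Clamping the layer 5 cell does nothing to remove inhibition of its presynaptic partners. Because Fmr1 loss can alter both potassium conductances and inhibitory circuits, knockout layer 4 cells could fire fewer spikes despite all the matching measurements. Layer 2/3 cannot control for this, since its cells and interneurons may be affected differently.

The supported conclusion would be reduced light-evoked input from layer 4, with a real risk that presynaptic recruitment explains some of it. One addition is warranted: record cell-attached excitation profiles from layer 4 and layer 2/3 excitatory cells in both genotypes, using the mapping solution and laser settings, and compare total spikes across the grid. If these match, fewer or weaker connections becomes a fairly confident reading within these slices. If layer 4 firing falls by roughly a third, the connections could be unchanged.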